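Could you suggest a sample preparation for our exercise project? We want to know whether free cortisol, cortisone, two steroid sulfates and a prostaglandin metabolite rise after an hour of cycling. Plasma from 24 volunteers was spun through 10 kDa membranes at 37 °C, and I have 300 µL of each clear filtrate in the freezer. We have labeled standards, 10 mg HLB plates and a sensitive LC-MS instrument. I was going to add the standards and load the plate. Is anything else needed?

Your plan is suitable. Extra treatment matters when a panel like yours is measured as total concentrations in whole plasma. There, protein must be precipitated to protect the column, and it can drag bound analytes into the pellet, so a short proteinase K digestion comes first. Your samples have passed through a 10 kDa membrane, which held back albumin and the steroid-binding globulins. You need neither digestion nor precipitation.

1. Thaw the filtrates and mix in the labeled standards.
2. Condition the HLB wells with methanol and then water.
3. Load the filtrates directly.
4. Wash with 500 µL of water, followed by 500 µL of 5% acetonitrile.
5. Elute with 500 µL of acetonitrile, evaporate, and redissolve in a small volume of starting mobile phase.

Stay with HLB, since an MTBE extraction would leave your sulfates behind. Check recovery by comparing raw peak areas from pooled filtrate spiked before and after extraction. Free concentrations can be very low, so confirm that a resting sample exceeds your quantification limits before committing the rest.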